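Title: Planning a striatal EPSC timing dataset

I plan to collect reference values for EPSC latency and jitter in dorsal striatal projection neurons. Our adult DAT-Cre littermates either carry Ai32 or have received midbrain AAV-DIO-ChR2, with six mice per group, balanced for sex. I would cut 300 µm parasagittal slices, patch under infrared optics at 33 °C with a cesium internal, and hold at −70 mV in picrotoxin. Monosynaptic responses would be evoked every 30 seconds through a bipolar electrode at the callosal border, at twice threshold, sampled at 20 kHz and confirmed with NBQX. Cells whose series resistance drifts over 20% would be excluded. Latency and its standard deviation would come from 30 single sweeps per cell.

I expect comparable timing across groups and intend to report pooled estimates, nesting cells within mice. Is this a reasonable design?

The main question is whether a striatal neuron and its inputs would experience anything different in the two groups. Both carry channelrhodopsin in dopamine axons, which survive in the slice and could release dopamine and glutamate if illuminated with blue light. Here, however, cells are patched under infrared light, which does not appreciably activate the channel, and responses are evoked electrically. Ordinary room light is far too weak to drive those axons. Differences in expression level, or off-target expression from Ai32, therefore have little opportunity to affect timing.

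The electrode could itself recruit nearby dopamine fibers or cholinergic interneurons. That would happen in both groups, and modulation through G protein-coupled receptors develops too slowly to alter the onset of the same EPSC. Thirty seconds between pulses allows short-term plasticity and most modulation to subside. DAT-Cre can modestly reduce transporter expression, but all the mice share that allele, so it describes the reference population without confounding the comparison. Viral injection takes place in the midbrain, well away from the recorded synapses.

During the fifteen minutes needed for 30 sweeps, the cell is dialyzed with cesium and its access may deteriorate. Fast AMPA currents at −70 mV generally tolerate this duration, and the series resistance criterion limits changes in filtering. Picrotoxin could permit recurrent cortical activity, but this would mainly add late events after the monosynaptic onset. NBQX confirms the receptor type, while short, stable latencies support a direct connection. Stimulating at twice threshold reduces erratic axon recruitment, and sampling every 50 microseconds is adequate for jitter of roughly a few tenths of a millisecond.

None of these concerns is likely to distort the estimates, and the design can go ahead as planned. Confidence is fairly high that the route of channelrhodopsin expression poses little risk to electrically evoked timing, so pooling with cells nested within mice is reasonable if the groups prove comparable as expected.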